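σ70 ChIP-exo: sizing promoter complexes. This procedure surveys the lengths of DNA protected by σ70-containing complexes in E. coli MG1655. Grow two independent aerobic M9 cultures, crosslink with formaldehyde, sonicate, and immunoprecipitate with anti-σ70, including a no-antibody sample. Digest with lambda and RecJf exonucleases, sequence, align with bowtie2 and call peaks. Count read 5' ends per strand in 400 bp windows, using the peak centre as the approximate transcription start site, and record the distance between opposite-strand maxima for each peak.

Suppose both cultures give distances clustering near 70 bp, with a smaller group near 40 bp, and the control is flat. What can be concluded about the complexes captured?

Let's draw one peak, with a forward-strand maximum on the left and a reverse-strand maximum on the right. Our measurement is the right coordinate minus the left. Suppose the peak centre misses the true transcription start site by 20 bp. Both coordinates shift by 20, and their difference stays exactly the same. The error would matter only if it pushed a boundary outside the 400 bp window, which is implausible for a 70 bp footprint centred within it. It does prevent us from assigning exact promoter coordinates to the edges, but we are measuring lengths.

Now let's look at an error that does not cancel. Lambda exonuclease stops a few bases short of an obstruction on each side, so those margins add, and it can also invade parts of a complex that are poorly crosslinked. Our distances are therefore operational protection lengths, which need not match native footprints exactly. A few bases at each edge cannot explain a 30 bp separation, although a different set of crosslinked contacts could contribute to the shorter group. The flat control argues against nonspecific recovery, but contains too few complexes to calibrate those stops.

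Finally, our two maxima come from different molecules, so neighbouring promoters could supply one edge each. That may affect individual peaks, but variable promoter spacing should mostly scatter the distances and is unlikely to create the dominant cluster.

We can conclude that most captured σ70 complexes protect about 70 bp, as expected for promoter-bound RNA polymerase holoenzyme, whose open and initiating forms cover roughly 70 to 80 bp. A smaller, reproducible set of sites has a dominant protected span near 40 bp, consistent with fewer or less extensive stabilised DNA contacts. The size survey stands, although length alone does not assign either group to a particular initiation step.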